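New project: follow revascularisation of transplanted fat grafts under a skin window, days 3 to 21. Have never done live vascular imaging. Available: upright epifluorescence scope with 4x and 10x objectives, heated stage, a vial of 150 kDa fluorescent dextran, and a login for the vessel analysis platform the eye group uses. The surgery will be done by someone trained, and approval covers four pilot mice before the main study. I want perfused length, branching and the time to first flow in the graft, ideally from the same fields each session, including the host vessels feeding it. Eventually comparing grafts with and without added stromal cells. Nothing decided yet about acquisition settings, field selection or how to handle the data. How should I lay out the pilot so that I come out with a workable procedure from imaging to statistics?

Use the first mouse to settle acquisition, the second to test relocation and analysis, and the last two to rehearse the frozen procedure. Image on days 3, 5, 7, 10, 14 and 21, if approval allows, adding days 4 and 6 if onset matters most. Keep grafts thin, as epifluorescence only resolves superficial vessels.

Use about 1.5% isoflurane, maintain 37°C and clamp the window. Take a background image, then give 50 to 100 µl of dextran at 25 mg/ml intravenously. Image 2 to 10 minutes later, before leakage blurs things, with fixed, unsaturated exposure.

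Make a 4x map and choose five or six 10x fields covering centre, edge and host feeders, by position rather than appearance. Relocate them using host vessel forks. Record a still and a 15 second video at each, since moving red cell shadows distinguish flow from leaked dye. If the fat scatters too much, concentrate on the margin or borrow a two-photon.

Save calibrated TIFFs under coded names. Decide whether capillaries count, then check the platform against ten hand-traced images, comparing length and junctions separately. Zoom in on the wide host feeders first. Software trained on eye images can trace one thick vessel as a mesh and mark forks repeatedly, inflating junctions severalfold while length and the overall overlay look fine. Dilation could then pass for branching. Retinal settings may also mistake adipocyte outlines for vessels. If false junctions are common, count by hand, and fall back on Fiji if needed, with the same checks.

Report perfused length and validated junctions per area, and first flow as an interval between sessions. Randomise the main study and use a mixed model with mouse as the experimental unit. Four mice give only a rough variance, so size it conservatively.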